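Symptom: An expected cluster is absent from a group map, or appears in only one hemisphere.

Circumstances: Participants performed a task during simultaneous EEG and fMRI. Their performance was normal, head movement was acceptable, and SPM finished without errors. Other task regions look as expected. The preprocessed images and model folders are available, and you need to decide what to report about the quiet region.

The telling detail is that EEG equipment was on the head during scanning. It can darken a patch of the images, probably because of the cables. SPM's default mask requires intensity above 80% of the global mean in every volume, and the group model requires a voxel to be present in everybody. Your quiet region may never have been tested. Neither a looser p value nor regional averages from existing contrast images will bring it back.

1. Check coverage before anything else. Overlay the group mask and each first-level mask on the anatomy, and calculate the included fraction of each region of interest.
2. Look for dark patches in every mean functional image, and compare them with the holes and cable path. If coverage and intensity are intact, no correction is needed.
3. If excluded cortex retains signal, take each participant's normalised, smoothed mean image, M, and average these to obtain G.
4. Compute C = G / M at each voxel, guarding against near-zero M. Multiply all of that participant's smoothed volumes by C.
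5. Refit the first-level and group models, and inspect the new masks. Darkening common to everyone survives rescaling. If holes persist, lower the intensity threshold, supply an explicit brain mask, and refit.
6. Regress regional effect estimates on attenuation, 1 − M / G. A relationship suggests continuing influence from the artefact, while its absence in a small sample is only mildly reassuring.
7. Compare temporal signal-to-noise ratio between hemispheres, since rescaling amplifies noise along with signal. Then test any asymmetry directly, using homologous regions with matched coverage.

If usable signal cannot be recovered, report the region as not assessable. Evidence for rescaling is limited, and it has not been shown to outperform changing the mask, so judge it by these checks on your own data.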